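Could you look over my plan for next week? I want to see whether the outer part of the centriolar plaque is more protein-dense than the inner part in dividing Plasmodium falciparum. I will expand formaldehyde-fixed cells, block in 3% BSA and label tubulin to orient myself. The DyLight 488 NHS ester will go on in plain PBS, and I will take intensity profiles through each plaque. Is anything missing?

Make up the dye in plain PBS, exactly as you propose. That is the condition that highlights protein-dense structures such as the centriolar plaque.

Your interpretation would need rethinking if the dye solution contained 3% BSA, because the stain then outlines the red cell, parasite and nuclear membranes. Your BSA is confined to the block, and blocked gels stained in PBS retain the protein-dense pattern. No extra diluent comparison is needed.

After blocking, apply the tubulin antibody and wash. Add the NHS ester with your secondary antibody in PBS, incubate in the dark, then wash and re-expand. Treat all gels alike and write the diluent in the image records.

Collect stacks at fixed settings, with the brightest plaques below saturation. Use the microtubules to orient each plaque, draw a profile through its outer and inner regions, and subtract background. Calculate the outer-to-inner intensity ratio within each plaque, then summarise by cell. Keep your block and your staining solution, and read those ratios as relative protein density.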